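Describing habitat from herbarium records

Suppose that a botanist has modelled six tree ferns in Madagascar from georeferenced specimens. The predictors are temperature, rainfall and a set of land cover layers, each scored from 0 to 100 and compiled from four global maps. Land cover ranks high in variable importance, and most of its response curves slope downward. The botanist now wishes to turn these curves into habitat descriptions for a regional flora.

A merged score should not be read as a percentage of ground covered. A forest value of 50 may describe a half-wooded pixel or one on which the source maps differ. Because disagreement divides the score among classes, plants growing in poorly classified terrain can appear to shun them all. High variable importance offers no protection against this.

Begin by tabulating response directions for all six ferns, noting whether contrasting classes decline with none increasing. Then carry out the decisive check. Assign each pixel its maximum score across all land classes, including those omitted from the models and excluding open water. Display this certainty layer alongside predicted suitability, and compare its distribution at specimen sites and background points. The judgement is relative, as there is no standard cutoff.

A fern that occupies high-certainty pixels and responds positively to forest can reasonably be described as forest-associated. Where suitable sites have low certainty, the flora should make no claim of avoidance or edge preference. An edge association may be real, but establishing it requires field observations or independent imagery of higher resolution.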